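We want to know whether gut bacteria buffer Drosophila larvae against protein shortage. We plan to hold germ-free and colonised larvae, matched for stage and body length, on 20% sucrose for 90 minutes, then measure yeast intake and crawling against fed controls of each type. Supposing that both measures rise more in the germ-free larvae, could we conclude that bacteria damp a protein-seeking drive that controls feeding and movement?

Most people would ask about delayed growth in germ-free animals, but your matching for stage and length covers that. I would look instead at the use of one treatment to give two responses the same explanation. A method of withholding one resource can create a shortage of another, and responses that appear together may then be answering different needs.

Your sucrose lacks protein, but at 0.58 M it probably also draws water out of the larvae. If germ-free larvae simply cope less well with that, you would credit the bacteria with a role in protein seeking that belongs to water balance.

Ninety minutes on 20% sucrose is known to leave ordinary larvae drinking about twice as much as fed ones, and 15 minutes on plain water brings their crawling back to about normal without any protein. Extra yeast feeding therefore cannot tell you why they move faster.

Give each readout its own rescue test. For both germ-free and colonised larvae, compare fed animals, animals left on sucrose, and animals moved to water for 15 minutes, keeping all rinses brief and equal. Measure drinking too. If water removes the extra speed, that points to water balance, and only what remains is a candidate for nutrition. For appetite, add 20% sucrose to complete food, which should leave yeast intake normal if missing protein is the cause.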